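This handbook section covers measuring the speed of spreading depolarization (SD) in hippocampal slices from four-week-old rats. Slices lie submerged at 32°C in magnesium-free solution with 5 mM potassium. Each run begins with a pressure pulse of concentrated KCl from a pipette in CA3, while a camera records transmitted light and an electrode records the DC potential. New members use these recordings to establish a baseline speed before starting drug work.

1. Keep the rat preparation and measure the wave that follows each pulse. Submerged rat slices are a poor source of SD when it must arise spontaneously in this bath, and such work calls for mice with two-sided flow or an interface chamber. Here the KCl pulse starts the wave directly, so no change is needed.

2. Confirm that each response has a large negative DC shift and a travelling band of increased transmission. The bath also causes seizure-like bursts, which brighten the tissue weakly and almost everywhere at once.

3. Divide each frame by the average image before the pulse, because this makes the front easier to follow under uneven illumination.

4. Mark several points along the wave's path, away from the pipette, so that the injected solution does not distort the timing. Note when each reaches half its peak brightening.

5. Fit distance against arrival time and report the slope in mm/min. Using several points reduces the influence of any one timing error.

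6. Average within each rat before summarizing, since slices from one animal are not independent.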